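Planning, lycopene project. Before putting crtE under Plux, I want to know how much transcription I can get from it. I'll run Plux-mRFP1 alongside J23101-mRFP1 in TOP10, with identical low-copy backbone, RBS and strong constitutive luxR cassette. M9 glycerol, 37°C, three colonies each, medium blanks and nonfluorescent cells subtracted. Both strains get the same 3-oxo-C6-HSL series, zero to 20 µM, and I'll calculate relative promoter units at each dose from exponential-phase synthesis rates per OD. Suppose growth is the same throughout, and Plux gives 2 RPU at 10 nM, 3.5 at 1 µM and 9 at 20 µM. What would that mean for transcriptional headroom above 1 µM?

Taken literally, those numbers offer about 2.6 times more transcription above 1 µM, but the shape bothers me. A hundredfold increase in inducer takes me only from 2 to 3.5. With simple saturable activation, that puts the midpoint near 8 nM and leaves Plux about 99% saturated at 1 µM. Reaching 9 would need a second process.

Could the cells be seeing much less HSL than I add? The lactone ring does open at 37°C, but slowly in near-neutral M9, and losing a constant fraction would shift the curve without giving it a second rise. Could the fluorescence be misleading? HSL should contribute nothing in the red channel, and any effect of its solvent on mRFP1 maturation should largely cancel between strains. Equal growth also removes dilution as an explanation.

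What does not cancel is something acting differently on the two promoters. Each RPU value is divided by the J23101 rate at that dose, and my reference strain also contains abundant LuxR and receives the HSL. If high-dose inducer, its solvent or activated LuxR depresses J23101 expression while Plux holds steady, the ratio climbs with no extra transcription. A fall to about 39% of the reference's 1 µM rate would account for the whole jump. Unchanged growth cannot exclude that, since a low-copy reporter could lose most of its output without the cells noticing. I can't identify a mechanism from ratios, and a real second rise remains possible, but crtE would benefit only from an increase in the numerator.

I would therefore not count 9 RPU as headroom. I'll plot the two synthesis rates per OD separately and divide every Plux rate by the same zero-HSL J23101 value, which needs no new cultures. Unless Plux itself climbs on that plot, I'll design around its output at 1 µM as the ceiling. I'm sure the ratio alone cannot establish more capacity, and moderately confident that a falling reference would be the explanation.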